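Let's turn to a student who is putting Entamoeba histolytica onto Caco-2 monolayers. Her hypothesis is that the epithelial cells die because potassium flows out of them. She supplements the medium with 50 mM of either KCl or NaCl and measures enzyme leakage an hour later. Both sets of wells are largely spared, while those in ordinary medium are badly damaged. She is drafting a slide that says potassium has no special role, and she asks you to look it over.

Ask her how little of each salt would have done the job. Sodium chloride can protect in its own right, perhaps osmotically or through channels; that remains unsettled. Potassium could be several times more potent and she would never see it, because at her dose there is hardly any killing left to prevent.

Her next plate needs six concentrations, about 1.5, 3, 6, 12.5, 25 and 50 mM, of KCl, NaCl and choline chloride. She should also deliver the same potassium as sulfate, using half the molarity. Every condition gets an amoeba-free blank to subtract, and ordinary medium defines full killing.

Now she fits each curve for its IC50, the concentration giving half the maximal protection. Divide sodium's by that of KCl, and do likewise for choline. Do the confidence intervals for those ratios stay above one? Does sulfate track KCl? If so, protection is potassium selective, even though everything works at the top dose.

The evidence on the size of this shift is narrow, so she must measure it in each cell type. And to place the effect in the host, she should silence its potassium channels.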